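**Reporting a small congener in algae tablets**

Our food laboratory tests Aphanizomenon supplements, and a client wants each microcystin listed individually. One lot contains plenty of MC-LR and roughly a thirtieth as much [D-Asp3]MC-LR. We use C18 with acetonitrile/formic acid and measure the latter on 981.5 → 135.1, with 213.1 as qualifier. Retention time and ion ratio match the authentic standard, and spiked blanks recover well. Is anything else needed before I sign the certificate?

**Best answer**

Yes, reinject the extract using fragments that locate the missing methyl. MC-LR can be accompanied by dmAdda variants, which lack a methyl on the Adda backbone. They share precursor 981.5, can coelute with [D-Asp3]MC-LR, and produce both your fragments, so an inflated result can pass your checks. Spiked blanks cannot reveal this because they lack the variants.

Assuming equal response, the fractional overestimate is interferent divided by analyte. At your ratio, variants amounting to just 1% of MC-LR would add about 30%.

1. Quantify on 981.5 → 539.3 and qualify on 981.5 → 375.2. This is the change that matters most. The dmAdda variants give neither ion, and among the recognized demethylated isomers only yours gives both. Add 599.4 for further confirmation.
2. Confirm separation from [Dha7]MC-LR, which also gives 539.3. If you lack that standard, use MC-LR as its approximate retention marker. Your analyte should elute slightly earlier.
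3. Monitor 553.3, 361.2 and 585.3 from the same precursor. These are the counterparts shifted by 14 Da, and coincident peaks under your analyte indicate dmAdda variants. The O-demethylated isomer also gives 553.3 and 585.3, but elutes much earlier.
4. Establish quantitation limits on the selective ions, which are weaker. Lengthen dwell times or concentrate the extract if necessary.
5. In the real tablet extract, calculate separate concentrations from 539.3, 375.2 and 135.1 against the authentic standard. The first two should agree, and an excess from 135.1 suggests hidden isomers.
6. Put the 539.3 result on the certificate. If only 135.1 is measurable, label the value as summed isomers.

The typical abundance of these variants is uncertain, so your lot may contain very little. Their assignments also rest on high-resolution fragmentation without authentic standards. Validate the transitions on your instrument and the elution order on your column.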